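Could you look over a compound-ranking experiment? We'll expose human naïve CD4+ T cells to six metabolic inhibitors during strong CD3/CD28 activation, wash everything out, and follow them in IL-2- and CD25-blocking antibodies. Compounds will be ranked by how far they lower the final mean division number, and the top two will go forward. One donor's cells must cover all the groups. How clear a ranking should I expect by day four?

Expect blockade to thin your late counts, which may blur close rankings. After 42 hours of activation, replate with 31.6 U/mL IL-2 alongside MQ1-17H12 (5 µg/mL) and basiliximab (1 µg/mL). In strongly activated naïve cells, this preserves more cells without measurably adding divisions. Inhibitor-treated cells could respond differently, so give every group blockers-only wells too. From daily absolute live counts, calculate C_i = count/2^i for generation i, then the mean, Σ(i × C_i)/ΣC_i. If supplementation raises it, try less IL-2 first. Where the means agree, rank compounds on the better-populated supplemented plateaus.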